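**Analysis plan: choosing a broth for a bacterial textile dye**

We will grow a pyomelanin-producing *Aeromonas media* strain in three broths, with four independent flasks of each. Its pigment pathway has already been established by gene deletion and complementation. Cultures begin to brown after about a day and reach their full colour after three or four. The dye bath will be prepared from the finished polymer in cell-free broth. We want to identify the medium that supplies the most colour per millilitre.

**Sampling time.** We will harvest when colour has levelled off. Collection at the first sign of browning is needed when the analyte is free homogentisate, since that precursor can largely disappear while a culture continues to darken. Our analyte is the finished polymer, and its origin is already known. The precursor's disappearance therefore takes nothing away from our measurement, and an ordinary endpoint comparison is appropriate.

**Measurement.** Each day, we will remove cells from an aliquot at 16,000 × g for 10 min, filter the supernatant, and read its absorbance at 400 nm. The blank will be the matching uninoculated broth, incubated alongside. Dark samples will be diluted into the instrument's linear range, and readings will be multiplied by the dilution factor. A flask reaches its endpoint when successive daily values agree within measurement precision.

**Comparison.** Each flask counts as one replicate. We will compare endpoint absorbances by one-way analysis of variance and report the differences between media with confidence intervals. The broth giving the most colour will go forward to fabric dyeing.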